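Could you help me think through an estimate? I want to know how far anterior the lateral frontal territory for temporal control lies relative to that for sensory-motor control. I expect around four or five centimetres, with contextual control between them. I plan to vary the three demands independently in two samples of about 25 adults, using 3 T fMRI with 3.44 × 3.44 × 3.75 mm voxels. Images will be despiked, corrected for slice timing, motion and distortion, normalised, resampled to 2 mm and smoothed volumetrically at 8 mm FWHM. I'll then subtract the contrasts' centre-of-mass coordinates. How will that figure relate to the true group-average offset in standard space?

If this estimate came out wrong despite clean registration and agreement between samples, I would first look at which voxels went into each centre of mass. A contrast can activate both a main territory and a distant patch, and the centroid then falls between them. If a fifth of the temporal control weight lay 40 mm behind its main focus, your offset would shrink by 8 mm in both samples. That takes a substantial second patch, though, which would be obvious on the maps, and varying the demands independently limits shared activation. Ordinary changes in threshold around a compact territory should move its centre by only a few millimetres.

The other step both samples share is volumetric smoothing, which mixes signal across sulcal banks and can merge neighbouring foci. However, a symmetric kernel preserves centre of mass, apart from what masking or thresholding trims away. Your expected separation is five or six times the kernel width and over ten acquired voxels, and each contrast is estimated separately. Losing even a centimetre would require both centroids to move 5 mm towards each other, which blurring is unlikely to do.

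Your figure should therefore be a good estimate of the true group-average offset, to within roughly half a centimetre, with no substantial systematic compression or inflation. If the truth is 40 to 50 mm, expect about that in both samples. Take the centroids within lateral frontal cortex, separately for each hemisphere and with the same threshold rule, and report the difference in y as the anterior offset.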